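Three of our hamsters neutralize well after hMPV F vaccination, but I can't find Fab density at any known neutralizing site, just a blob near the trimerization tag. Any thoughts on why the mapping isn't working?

My best bet is that your neutralizing Fabs are opening or splitting the F trimer, so their complexes get discarded during SEC or classification. hMPV F breathes, and some antibodies bind surfaces buried between protomers. The blob is probably an anti-tag response, which wouldn't explain neutralization.

Compare SEC traces of F alone, with preimmune Fab and with immune Fab. Stain the later fractions too, and repick without trimer templates, looking for decorated monomers or splayed lobes still tethered by the tag. If you find them, try a 30 to 60 minute incubation, or map on monomeric F with a known Fab as a landmark.

Next, the neutralizers may be scarce or bind weakly as Fabs. Check that the Fab prep still neutralizes, then deplete it with an unrelated protein carrying the same tag. Use roughly 0.5 to 1 mg Fab per 10 to 15 µg F, and stain immediately after SEC.

Finally, your probe may be in the wrong conformation. Check it with a prefusion-preferring Fab such as MPE8, and switch to a validated prefusion batch if that fails.

If it's still unclear, adsorb the serum with your mapping protein and retest neutralization alongside a mock depletion. Surviving activity suggests the probe lacks the relevant epitopes. Lost activity means they're present, and competition against known monoclonals can locate them.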